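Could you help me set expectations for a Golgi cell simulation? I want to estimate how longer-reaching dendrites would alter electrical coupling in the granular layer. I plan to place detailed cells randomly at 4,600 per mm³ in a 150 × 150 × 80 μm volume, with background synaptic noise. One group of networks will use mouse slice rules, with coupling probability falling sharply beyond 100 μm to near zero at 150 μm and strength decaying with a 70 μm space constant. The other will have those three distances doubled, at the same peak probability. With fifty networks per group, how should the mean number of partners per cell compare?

Let's start with what the partner count responds to: the number of available cells multiplied by their average coupling probability. In unlimited tissue, doubling every distance gives eight times the partners. In a wide layer only 80 μm thick, growth is mostly sideways, so we would expect roughly four to five times.

But does our box contain those extra neighbours? Its volume is 0.0018 mm³, so at 4,600 per mm³ we have about eight cells, each with at most seven partners. Typical separations are roughly 85 μm, about two thirds of pairs lie within 100 μm, and nearly all lie within 150 μm. The original rule already reaches most of the box. Doubling moves the sharp fall to 200 μm, but even opposite corners are only 227 μm apart, so most of the added reach covers space with no cells in it.

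If we call the peak probability p and treat the curve as fairly flat before its fall, we get roughly 5p to 6p partners under the original rule and almost 7p under the doubled one. If reach made no difference at all, we would see a ratio of one, uncomfortably close to this. The longer space constant will strengthen existing connections, about 1.8-fold at a typical separation, so total coupling could rise convincingly with few new partners.

We should therefore expect only about 1.2 to 1.4 times as many partners, depending on the exact curve. Fifty networks may resolve that difference, but its size is set by the box. To estimate the effect in the layer, we should keep the 80 μm thickness if it is anatomical, widen the field to about 1 × 1 mm, giving around 370 cells, and count partners only for cells at least 300 μm from the sides. There we should see roughly the four- to fivefold increase.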